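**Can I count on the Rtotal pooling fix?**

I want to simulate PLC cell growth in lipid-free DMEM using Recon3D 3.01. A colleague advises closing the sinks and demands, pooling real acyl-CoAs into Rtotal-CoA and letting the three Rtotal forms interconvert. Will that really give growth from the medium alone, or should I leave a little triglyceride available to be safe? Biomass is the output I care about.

**Best answer**

Yes, it restores growth with no lipid supply at all. The release lacks a route from real acyl-CoAs to the generic acyl groups needed for lysophosphatidic acid, and hence for biomass. The fix provides that route. Leaving triglyceride available, as the default sink does, would let your prediction rest on a nutrient your cells won't have.

With sinks and demands shut, permit only oxygen and DMEM components to enter. Write the pool as 1 stearoyl-CoA + 1 palmitoyl-CoA + 1 oleoyl-CoA + 1 octadecadienoyl-CoA ↔ 4 Rtotal-CoA, and connect Rtotal, Rtotal2 and Rtotal3 reversibly. Those proportions are assumed, so restored growth doesn't establish that individual lipid fluxes are right.

The reaction needs all four donors, so verify that the model can synthesise each, down to the octadecadienoyl isomer you pick. Check that closing every uptake leaves no ATP or carbon production. Confirm growth on DMEM before applying any expression data, as a zero for SPTLC3 kills it again by blocking SERPT. Then run your PLC simulations with the triglyceride source fully closed.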